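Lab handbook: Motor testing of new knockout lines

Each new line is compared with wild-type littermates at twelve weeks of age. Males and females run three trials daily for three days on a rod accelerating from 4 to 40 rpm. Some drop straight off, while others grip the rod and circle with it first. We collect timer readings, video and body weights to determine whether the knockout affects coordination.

Record the first passive rotation and the fall in the same trial. Stopping at the rotation can hide a phenotype, while timing only falls can make poor holding look like poor coordination.

1. Note the first complete revolution spent hanging on, and keep timing until a fall or 300 seconds. Genotypes may separate only in this interval.
2. Count every rotation, since time alone cannot distinguish clinging from resumed walking. Flag trials without rotations or reaching the limit.
3. Calculate walking time (to the first rotation, otherwise to the end) and remaining time (total minus walking). Their mean genotype differences sum to the total difference, locating the deficit.
4. Analyze all three times and the counts by genotype and sex, with repeated measures because trials share mice. Bootstrap whole animals if remaining time is often zero.
5. Interpret by phase. Shorter walking fits impaired coordination. Earlier falls with similar walking and fewer rotations suggest reduced holding ability or motivation.
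6. Call walking unaffected only if its confidence interval excludes a meaningful deficit. Check weight and grip before claiming weakness, because heavier mice may cling less well.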